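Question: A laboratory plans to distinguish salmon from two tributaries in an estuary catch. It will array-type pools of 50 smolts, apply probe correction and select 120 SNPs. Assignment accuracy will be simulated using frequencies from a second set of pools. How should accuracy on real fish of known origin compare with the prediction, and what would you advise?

Model answer: The two data sets contain different animals but have one detection limit. Measurements that cannot see the same thing will agree in leaving it out. Thus narrow-beam X-ray readings across a leaf can match because all usable points are fairly rich in metal, while dilute tissue goes unexamined.

Here the unseen part is probably rare alleles. Both sets can overstate Fst, so real accuracy is likely to fall short of the prediction.

The laboratory should type some fish both singly and pooled, measuring the excess panel Fst against a fixed comparison population. It should replace frequencies of 0 and 1 with about 0.025 and 0.975, bring the tributaries' frequencies closer until at least that excess disappears, and then simulate.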